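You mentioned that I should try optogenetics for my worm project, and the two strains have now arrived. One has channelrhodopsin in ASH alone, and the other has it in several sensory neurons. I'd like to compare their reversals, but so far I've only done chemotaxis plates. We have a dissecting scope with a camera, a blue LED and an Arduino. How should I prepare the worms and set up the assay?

Grow both strains with all-trans retinal, since channelrhodopsin won't work in worms without it. Add 100 mM stock in ethanol to OP50 at 1:500 to 1:1,000, seed plates, and keep them in foil. Transfer L4s the day before testing, and prepare ethanol-only plates as controls. Check whether both strains carry a lite-1 mutation, because worms avoid bright blue light naturally, and pick marker-positive animals if the transgenes are arrays.

Move young adults to a thin, fresh lawn and let them settle for ten minutes under dim red light. Drive the LED through a current driver triggered by the Arduino, starting near 1 mW/mm² at 470 nm, measured at the agar. An amber filter protects your eyes and the image, and a small indicator LED in frame marks stimulus timing.

Give one-second flashes during forward movement, five per worm, at least a minute apart to limit habituation. Score blind for reversals within two seconds, plus latency and backward body bends. Aim for 20 to 30 worms per group across three days, treating each worm as one observation.

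Compare four or five intensities, since both strains may saturate at full power, and remember that expression levels can also cause differences. If neither responds, try fresh retinal and a more tightly focused LED. Worms that reverse without retinal need dimmer light or a lite-1 background.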